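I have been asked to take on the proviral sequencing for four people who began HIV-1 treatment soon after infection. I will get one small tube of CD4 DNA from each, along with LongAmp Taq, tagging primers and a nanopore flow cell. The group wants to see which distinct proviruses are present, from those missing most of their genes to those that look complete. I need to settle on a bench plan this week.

Long proviruses survive alongside short ones when tagged material is amplified in four ten-cycle rounds with cleanups. Bands remain from 700 bp to 10 kb, and the median length of distinct sequences resembles what limiting dilution gives. My instinct would have been to separate sizes or fill plates with single templates, but that would spend DNA or wells for protection I don't need.

Perhaps splitting the run holds short products back, or perhaps the beads and long extensions deserve the credit. I do know the schedule delivers the yield, so I'll keep every part of it.

My targets will be rare, so each 500 ng aliquot gets the full six pre-amplification cycles. I'll clean up, attach identifiers to both ends in two cycles, and clean again. Then come the four universal-primer rounds, extending at 65°C for ten minutes, with 1.0× beads between them and 10 µl of each 30 µl eluate going forward.

Afterward I'll drop chimeras, keep groups with at least 15 reads, and merge duplicates. I'll book the cycler and run all four samples unfractionated.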